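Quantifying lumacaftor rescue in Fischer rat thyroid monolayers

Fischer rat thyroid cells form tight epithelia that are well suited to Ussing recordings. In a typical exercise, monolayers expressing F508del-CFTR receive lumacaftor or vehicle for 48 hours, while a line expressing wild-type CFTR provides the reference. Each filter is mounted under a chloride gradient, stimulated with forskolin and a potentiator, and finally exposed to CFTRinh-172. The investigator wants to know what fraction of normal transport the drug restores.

Most people reach for a simple HEPES saline and divide the corrected current by the wild-type current, trusting the ratio to cancel any buffer effect. If the saline lacks phosphate, this fails. Expect to lose up to about three quarters of the rescued current with no detectable loss in the reference. Steady traces and complete inhibitor block give no warning, and phosphate in the growth medium offers no protection. Sodium-coupled phosphate uptake probably helps the mutant channel open.

Use the following procedure.

1. Supply both baths with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. Reduce KCl to allow for the 4.9 mM potassium they contribute.
2. Store calcium and phosphate stocks separately. After mixing, bring the solution to pH 7.4 at 37°C and inspect it for precipitate.
3. Form the gradient with sodium gluconate, since removing apical sodium abolishes the enhancement. When adapting the procedure to airway cells, block sodium channels with amiloride.
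4. Record corrected, vehicle and wild-type filters in the same solutions. Define I as the current removed by CFTRinh-172, calculate 100 × I(corrected)/I(wild-type), and present the vehicle percentage too.
5. Run matched filters without phosphate, keeping potassium, chloride and pH unchanged. Substituting 4.9 mM potassium gluconate for the phosphate salts and readjusting pH achieves this. I(with)/I(without) should exceed one for corrected cells and lie near one for wild-type.
6. For a faster check, add pH-matched phosphate apically during a phosphate-free recording and allow about ten minutes. Finish with CFTRinh-172, because phosphate transport can generate current of its own.

Label older phosphate-free results as probable underestimates specific to that buffer. Remeasure them, since no conversion factor is known to hold across protocols.

The evidence is narrow, which makes step 5 worthwhile. The recipe exceeds plasma phosphate, and the best concentration, transporter, mechanism and clinical relevance are unsettled. Do not expect the effect after low-temperature rescue in these cells or assume it for other mutations.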